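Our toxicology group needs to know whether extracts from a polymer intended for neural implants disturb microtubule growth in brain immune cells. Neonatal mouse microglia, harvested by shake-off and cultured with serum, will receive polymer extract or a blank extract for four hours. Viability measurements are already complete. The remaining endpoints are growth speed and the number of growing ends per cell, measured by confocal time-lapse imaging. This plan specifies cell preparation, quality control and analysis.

**1. Labeling.** We will express an eGFP-tagged plus-tip-binding peptide from single-stranded AAV-DJ under CBh, and image two days after transduction. General expectations about microglia would suggest mRNA, or a specially evolved capsid and five to seven days. In this culture system, commercially standard AAV-DJ expresses within two, so those measures would add cost or culture age needlessly.

**2. Culture and dosing.** Each collagen IV-coated glass chamber will hold 40,000 cells in DMEM with 10% FBS and 10 ng/mL CSF-1. Virus will be added the next day at an MOI of 5 × 10^4 genomes per cell. Volume is cells × MOI ÷ titer, giving 2.5 µL at 8 × 10^11 genomes/mL. All work will end within four days of plating.

**3. Lot testing.** The approach rests on a single laboratory's experience, has not worked uniformly elsewhere, and has no established optimal dose. We will test the nominal dose, a third of it and triple it, record the fluorescent fraction, and adopt the lowest yielding discrete comets. Subdued, homogeneous expression is the intended outcome. If no dose works, we will consider mRNA or a specialized capsid.

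**4. Baseline.** Labeling that activated the cells could mask an extract effect. We expect no detectable induction of Nos2, Ptgs2 or Il1b, and will verify this by qPCR in untreated, virus-only and LPS-treated cultures. This panel cannot rule out subtler changes, including interferon signaling.

**5. Responsiveness.** Transduced controls will receive 5 µg/mL LPS. Growth should turn more outward within about an hour, with track counts highest around four hours.

**6. Acquisition and analysis.** Exposures will be staggered so that each five-minute movie begins four hours after extract addition. A blinded analyst will track comets with fixed settings. Per-cell speeds and counts will be summarized within each independent culture, and extract-minus-blank differences reported with 95% confidence intervals. Conclusions will apply only to this culture model.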